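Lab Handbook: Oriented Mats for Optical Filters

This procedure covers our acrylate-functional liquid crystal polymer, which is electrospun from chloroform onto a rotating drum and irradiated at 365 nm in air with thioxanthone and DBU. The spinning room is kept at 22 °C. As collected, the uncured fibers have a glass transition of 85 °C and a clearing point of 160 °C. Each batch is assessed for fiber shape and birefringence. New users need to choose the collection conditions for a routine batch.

1. Compare the glass transition with room temperature, because this tells you what holds the fibers in shape. Oligomers with a glass transition below room temperature merge and relax until crosslinked, and a drum near 50 °C can help them, apparently by hastening gelation. Our fibers land about 60 degrees below their glass transition, so vitrification already preserves their shape and orientation.

2. Collect on the unheated drum as usual. Curing has no flow to outrun, so there is no reason to add an infrared lamp for that purpose.

3. Adjust feed rate, working distance and drum speed until the jet is steady and the fibers arrive dry. Retained solvent could soften them and weld their crossings.

4. Complete the normal UV exposure and wash an offcut in dichloromethane. A glassy fiber can look perfect while remaining soluble, so cure needs its own check.

5. Record both electron and polarized micrographs, since good shape does not guarantee molecular alignment. If either is poor, review drying and jet stretching first.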